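A vanished blot band is easily mistaken for a vanished protein. Antiserum raised against one end can fail when that end carries a tag, possibly because binding needs an unblocked terminus, although the protein remains abundant.

Worm cultures can likewise pass an endotoxin test while harbouring mycoplasma, because these bacteria lack the lipopolysaccharide that it measures. In each case, detection rests on a feature that one version of the target does not have.

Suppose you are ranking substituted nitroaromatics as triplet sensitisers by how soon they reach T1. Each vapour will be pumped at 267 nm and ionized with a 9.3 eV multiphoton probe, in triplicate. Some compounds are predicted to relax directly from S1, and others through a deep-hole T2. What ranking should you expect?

The routes contain different intermediates but share a detector, so any intermediate it cannot recognise will be skipped. T2 is the candidate here, since its hole probably persists into a cation state too high to reach. Compounds that linger there could rank falsely among the fastest.

Before ranking, establish that apparently absent steps are not slow, undetected ones:

1. Assign every state's correlated cation, flagging triplets without low-lying singlet counterparts.
2. Estimate electron energy as E(probe) − [E(cation) − E(excited state)], at the excited state's geometry.
3. For negative or marginal values, probe with extreme ultraviolet and inspect high binding energies.
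4. Cross-check by transient absorption in an alkane at 267 nm, reporting solution lifetimes separately.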